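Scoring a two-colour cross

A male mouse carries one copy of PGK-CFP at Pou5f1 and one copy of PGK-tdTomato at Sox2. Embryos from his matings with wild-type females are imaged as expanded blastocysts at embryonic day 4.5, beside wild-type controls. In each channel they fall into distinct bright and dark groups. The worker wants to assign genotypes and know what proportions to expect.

A hasty colour count would mislabel carriers as wild type if it were made before a reporter had come on. This happens because a PGK cassette can wait for strong zygotic expression of its host, around the 8-cell stage for Pou5f1 and the blastocyst stage for Sox2. These embryos, however, are at day 4.5, past both onsets. Read genotype directly from colour in the ordinary way. The loci are unlinked, so expect about a quarter each to be cyan only, red only, both and neither.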